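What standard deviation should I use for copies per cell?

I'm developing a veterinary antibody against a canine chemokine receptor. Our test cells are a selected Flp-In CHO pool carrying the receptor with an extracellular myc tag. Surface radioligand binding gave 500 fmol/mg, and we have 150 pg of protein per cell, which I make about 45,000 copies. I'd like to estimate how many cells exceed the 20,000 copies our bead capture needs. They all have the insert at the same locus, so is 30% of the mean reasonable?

Best answer: Your mean is right, but it cannot tell you the spread, and neither can the locus. Surviving selection only shows that a cell resists the drug. Depending on the receptor, such pools can be uniform or contain everything from blank to intensely stained cells. How often this happens is poorly established, so check yours.

Run anti-myc flow cytometry on cold, live cells, gating against parental CHO. Subtract background, multiply each intensity by 45,000 divided by the mean intensity of all cells, and count the values above 20,000. Keep the negatives in the denominator.

If you need a provisional answer, report a range. Let the negative fraction f be 0, 0.25 and 0.5, and make the remaining cells lognormal with mean 45,000/(1 − f) and coefficients of variation from 0.35 to 1.5. Those are what-if values. Your proposed curve predicts capturing nearly everything, whereas f = 0.5 caps recovery at half with exactly the same binding result. If that difference matters, stain before planning the capture.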